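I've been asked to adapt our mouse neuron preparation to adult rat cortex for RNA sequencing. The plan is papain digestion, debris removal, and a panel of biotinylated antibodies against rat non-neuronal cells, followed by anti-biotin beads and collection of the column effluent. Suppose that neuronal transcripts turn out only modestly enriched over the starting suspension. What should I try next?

Nothing in this scheme actually picks out a neuron. When purification works by exclusion, its quality depends on how completely the unwanted types are labelled, and a type that the labels miss will pass through a second column as easily as the first. Weak enrichment could therefore mean that other cells are diluting the neuronal RNA. I might waste weeks softening the digestion in the belief that my neurons were dying.

In adult mouse brain, the commercial non-neuronal cocktail can exceed 90% purity but can also let endothelium or oligodendrocytes through, with results varying by laboratory. That gives me two suspects in rat, and no more than suspects. I'll test the effluent for Pecam1, Cldn5 and Olig2 against Map2.

For endothelium, the mouse starting point is 10 µL of CD31 MicroBeads added with the anti-biotin beads. I would need a rat-reactive equivalent, titrated while watching both markers and neuronal recovery. For oligodendrocytes, I'd try removing O4-positive cells before adding the panel. Mouse yields stretch from around 24,000 cells to 450,000 and beyond, so I'll count my own, and move all samples to a low-input library method if they can't supply about 100 ng of RNA.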